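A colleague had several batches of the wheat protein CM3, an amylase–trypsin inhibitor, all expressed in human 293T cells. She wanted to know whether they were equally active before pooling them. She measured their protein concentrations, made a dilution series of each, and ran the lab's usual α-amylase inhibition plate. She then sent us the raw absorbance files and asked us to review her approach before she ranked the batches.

This plate may be unable to rank them. Even fresh CM3 from human cells can fail to inhibit both α-amylase and trypsin, so good and damaged batches would look alike. The best-supported target for this material is α-glucosidase, although the evidence is thin and needs confirming with her own protein.

She should preincubate 50 µL of yeast α-glucosidase (about 0.1 U/mL in 100 mM phosphate, pH 6.8) with 50 µL of each CM3 dilution for 10–15 minutes at 37 °C. She should then add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and follow absorbance at 405 nm for 20 minutes. After subtracting no-enzyme slopes, inhibition is 1 − (rate with CM3 / rate with matched buffer).

If fresh CM3 inhibits dose-dependently, acarbose inhibits and a mock purification does not, she can rank the batches by IC50, with the lowest being the most potent. If fresh CM3 does nothing, she should try α-glucosidase from another source. No batch should be discarded as misfolded because of the amylase plate alone.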